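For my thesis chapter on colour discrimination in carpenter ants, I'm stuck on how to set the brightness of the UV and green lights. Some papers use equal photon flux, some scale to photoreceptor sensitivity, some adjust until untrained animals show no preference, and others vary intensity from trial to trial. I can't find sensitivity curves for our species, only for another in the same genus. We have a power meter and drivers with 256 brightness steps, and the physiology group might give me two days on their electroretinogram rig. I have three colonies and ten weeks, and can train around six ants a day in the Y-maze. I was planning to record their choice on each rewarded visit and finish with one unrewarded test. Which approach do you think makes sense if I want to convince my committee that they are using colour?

I'd vary intensity from trial to trial, because showing that choices survive brightness changes is your strongest evidence for colour vision. Equal photon flux and equal naive preference don't guarantee equal perceived brightness. If you do check naive preference, score first choices as you will in the tests, since equal time in each arm could hide one light drawing more entries while the other holds ants longer.

Centre the range on your best estimate of a match. Measure each light at the decision point, convert power to photon flux, and scale using the congener's curve. If you get the electroretinogram rig, refine this with intensity response curves for both LEDs. Then vary each light independently over at least a tenfold range, say 0.3, 1 and 3 times the match. Measure those outputs, since driver steps may not be linear.

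Reward UV in half the ants and green in the rest, balanced across colonies. Start with 15 to 20 visits each, with sucrose in the correct arm and water in the other, sides pseudorandomised and floor paper replaced to remove trails. Two pilot weeks leave ample time for 30 ants per group.

I'd expand your single unrewarded test to two, with the rewarded colour much dimmer in one and much brighter in the other, counterbalancing order and giving refresher visits between. Analyse first choices, accounting for ant and colony. Success in both is the result your committee needs. If the pilot ants struggle, train at the match first and introduce variation gradually.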